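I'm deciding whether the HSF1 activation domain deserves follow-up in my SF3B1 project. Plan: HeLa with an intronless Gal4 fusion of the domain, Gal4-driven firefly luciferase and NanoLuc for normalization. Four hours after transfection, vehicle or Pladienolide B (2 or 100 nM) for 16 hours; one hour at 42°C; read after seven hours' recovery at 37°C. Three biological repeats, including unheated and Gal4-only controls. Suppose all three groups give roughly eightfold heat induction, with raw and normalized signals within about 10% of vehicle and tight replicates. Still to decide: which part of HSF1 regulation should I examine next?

I start with what this construct bypasses. Gal4 supplies DNA binding and dimerization, and the intronless fusion avoids the splicing that endogenous HSF1 needs. The reporter therefore asks whether the tethered domain can still drive heat-induced expression, and eightfold induction gives me ample room to see a defect.

Firefly luciferase is heat-sensitive, so weaker chaperone induction could impair its refolding and imitate reduced HSF1 activity. But that would lower the signal, and I see no loss. To hide a real effect, it would have to cancel an increase almost exactly at both doses, which is unlikely. Seven hours of recovery also allows fresh enzyme to be made. The steady raw signals likewise rule out normalization concealing a shared decline.

Could the drug simply have done nothing? A dose of 2 nM might inhibit only partly, but 100 nM for 16 hours is well above what normally inhibits splicing in HeLa. It would take a failed stock or dosing error, which is unlikely and easily checked by intron-retention PCR during the next experiment.

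I would conclude that this domain's heat-induced activity is essentially insensitive to Pladienolide B under these conditions, and give it low priority. Next I'd examine the steps the fusion bypasses, starting with endogenous HSF1 abundance: protein by western blot, plus mRNA level and splicing, at the same doses and timing. If abundance doesn't explain the SF3B1 effect, I'd move to trimerization, nuclear accumulation and binding to heat shock elements, using HSF1 ChIP at HSPA6 or DNAJB1.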